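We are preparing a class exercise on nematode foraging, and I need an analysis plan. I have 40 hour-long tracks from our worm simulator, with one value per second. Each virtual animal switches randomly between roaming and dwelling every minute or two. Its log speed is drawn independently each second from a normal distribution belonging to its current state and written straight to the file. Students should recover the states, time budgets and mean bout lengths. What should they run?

Have them fit a standard two-state hidden Markov model with Gaussian emissions.

With camera data, tracking errors and abrupt movements can produce outliers that survive a log transform. A Gaussian treats these as overwhelming evidence and breaks up bouts, which is why real tracks often need Student's t emissions, pooled covariance and a fixed switching penalty. Your values go directly from normal distributions into the file. The Gaussian is therefore the correct likelihood, and the weight it gives each frame is deserved.

1. Load log speed, treating the 40 tracks as separate sequences so that no transition is counted between animals.
2. Initialize the two means at the lower and upper quartiles. Start both variances at the overall variance, both initial state probabilities at one half, and the switching probabilities near 0.01 per frame.
3. Evaluate each observation x under each state as exp(−(x−μ)²/(2σ²))/√(2πσ²), where μ and σ² are that state's mean and variance.
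4. Run forward-backward, using scaling or logarithms to prevent underflow, to obtain posterior state probabilities and expected transition counts.
5. Update each mean and variance as posterior-weighted moments. Estimate each transition probability as its expected count divided by all expected transitions from that state, including stays. Update the initial probabilities from the first frames.
6. Repeat until the log likelihood stops improving. Try several starting points and keep the best fit, since the algorithm can settle at a local optimum.
7. Call the faster state roaming. Average its posterior probability to get the time budget, and use Viterbi decoding if students want a single labeled path.
8. Calculate each state's mean bout length as Δt/a, where a is its probability of being left per frame and Δt is one second.
9. Compare the estimates with your simulator settings. Expect some uncertainty about the exact switching times, particularly if the two speed distributions overlap heavily.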